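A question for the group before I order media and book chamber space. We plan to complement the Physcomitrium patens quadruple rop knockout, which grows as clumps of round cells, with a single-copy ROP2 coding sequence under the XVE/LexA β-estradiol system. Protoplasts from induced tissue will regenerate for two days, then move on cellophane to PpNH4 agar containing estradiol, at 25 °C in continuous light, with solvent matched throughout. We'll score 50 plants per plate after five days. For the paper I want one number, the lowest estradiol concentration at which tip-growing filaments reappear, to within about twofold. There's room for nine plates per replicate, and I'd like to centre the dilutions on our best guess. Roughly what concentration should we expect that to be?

The tempting centre is 1 µM, the usual working dose for XVE in moss, but that is chosen to saturate the system. You want the bottom of the response, so I need to ask how much estradiol reaches the receptor and how much ROP2 is enough.

Starting in the plate, some hormone could be lost to plastic or continuous light, but estradiol is reasonably stable, and five days is short. Cellophane passes molecules this small. The tiny plants are unlikely to drain the agar beneath them, and a lipophilic steroid enters cells readily, so even if they metabolize some, it is resupplied. I see little reason for the effective dose to fall far below the nominal one.

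Inside, it binds an estrogen receptor domain whose affinity is typically around a nanomolar or somewhat tighter. XVE output generally starts rising in that region, well before its plateau, and VP16 is a strong activator, so partial occupancy can give substantial transcription even from one copy. Must that copy work flat out to replace four genes? Probably not. The moss ROPs are nearly identical and largely redundant, the protein has days to accumulate, and positive feedback concentrates it in a small apical patch. The first filaments should also need less ROP than fully normal growth. All of this puts the threshold near the onset of induction.

What else arrives on the plate? Your protoplasts come from induced tissue, so they bring ROP2 and some estradiol. Washing and two days of regeneration should reduce both, but if the starting dose is micromolar, even slight carryover could matter and risks giving filaments that the test plate did not induce.

I would expect about 1 nM. I'm fairly confident it lies far below the standard dose, but would trust the estimate only to about tenfold either way. Use 0, 0.03, 0.1, 0.3, 1, 3, 10 and 30 nM, plus 1 µM for full induction, since the geometric midpoint of the bracketing doses will be within twofold. Wash and regenerate the protoplasts without estradiol, and score reappearance against the solvent-only plate.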